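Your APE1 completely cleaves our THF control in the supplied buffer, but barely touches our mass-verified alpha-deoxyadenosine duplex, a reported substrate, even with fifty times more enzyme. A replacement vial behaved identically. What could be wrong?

The most likely cause is the buffer. APE1 incises alpha-deoxyadenosine through its nucleotide incision repair activity, which prefers much less magnesium and a lower pH than abasic site cleavage. Standard AP endonuclease buffers strongly suppress it, so extra enzyme helps little. Complete THF cleavage with two vials makes faulty enzyme unlikely.

Try 20 mM HEPES-KOH at pH 6.9, 25 to 50 mM KCl, 0.1 mM MgCl2, 1 mM DTT and 0.1 mg/ml BSA. Start with 10 nM duplex and 1, 10 and 50 nM APE1 at 37°C, sampling at 10, 30 and 60 minutes. Work from the molar enzyme concentration, because units defined on abasic DNA can correspond to very little protein. At this magnesium level, EDTA carried over from oligo stocks matters, so anneal without it and compare 0.1, 0.5 and 1 mM MgCl2.

If that does not restore cleavage, consider these in order:

- The duplex may be poorly annealed, which mass verification would not reveal. Reanneal with a 1.2 to 1.5-fold excess of complement, placing T opposite the lesion, and check on a native gel.
- The lesion may be in an unfavourable position. Incision depends on sequence context, so aim for about ten base pairs on each side, ideally in the published sequence.
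- The nucleotide may be the wrong anomer. Alpha and normal beta-deoxyadenosine have identical masses, so ask the oligo supplier to confirm which phosphoramidite was used.

The quickest way to separate these is one gel comparing APE1 in both buffers with E. coli endonuclease IV, which also cuts immediately 5′ of alpha-deoxyadenosine. Include no-enzyme and undamaged duplex controls, since APE1's exonuclease activity can shorten oligos under these conditions. If endonuclease IV cuts, the substrate is sound and the APE1 conditions need further adjustment. If neither cuts a confirmed duplex, have the oligo remade.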